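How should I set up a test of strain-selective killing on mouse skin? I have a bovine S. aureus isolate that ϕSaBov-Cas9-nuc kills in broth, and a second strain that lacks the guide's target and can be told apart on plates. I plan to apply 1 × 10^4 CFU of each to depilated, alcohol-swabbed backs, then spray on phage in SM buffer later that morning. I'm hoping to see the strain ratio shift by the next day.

**Best answer:** Change the application first. Sprayed in plain buffer, this phage makes no detectable dent in S. aureus on mouse skin, even at an MOI of 500. You could easily read a flat ratio as poor selectivity and start replacing a perfectly good guide. Swabbing on the same dose in hydrogel does lower the viable count.

The best guess at the reason is water loss. Anecdotally, small volumes dry on skin in about a quarter of an hour, and dried cells probably can't express the Cas9 system well. Gel could be helping in other ways too.

Here is what I would do.

1. Fold the phage into Dynarex hydrogel and swab it across the whole colonized patch.
2. Use 1 × 10^7 particles per patch. That is an MOI of 500 on the combined inoculum, since both strains may adsorb phage.
3. Give control animals the same strain mixture and non-targeting phage in the same gel.
4. Count each strain at 24 hours. Selective killing means that the target falls relative to the control while the other strain doesn't. A ratio alone can't show that.
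5. Note when the patches lose their moisture. If it happens sooner than the phage kills in broth, I'd try more gel or a non-absorbent film, though I can't vouch for either.

If adopting gel would be a major expense, run a pilot on colonized skin or explants with three treatments: buffer allowed to dry, buffer held moist and hydrogel. Keep dose, volume and spreading the same, and pair each with non-targeting phage. Drop the gel if the drying buffer kills. Pick either moist option if only those two kill, and pick gel if it alone does. If none kills, look at phage activity and delivery.

If it's just a matter of ordering a tube, skip the pilot and start with gel.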